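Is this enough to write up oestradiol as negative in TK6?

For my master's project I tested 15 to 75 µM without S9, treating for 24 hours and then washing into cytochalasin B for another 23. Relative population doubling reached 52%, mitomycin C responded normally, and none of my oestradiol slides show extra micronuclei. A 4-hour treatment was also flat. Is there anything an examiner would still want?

Yes, a 48-hour exposure. One day with oestradiol can leave micronuclei at background despite adequate toxicity. The likely, though unproven, reason is that arrested cells need longer to divide with the hormone present, which recovery in clean medium cannot provide.

Alongside your existing schedules, treat for 48 hours with time-matched controls, wash, and harvest after 23 hours in 4.5 µg/mL cytochalasin B. Write "negative without S9" only if all three are valid and negative. Evidence for this timing is limited, so report each duration separately.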